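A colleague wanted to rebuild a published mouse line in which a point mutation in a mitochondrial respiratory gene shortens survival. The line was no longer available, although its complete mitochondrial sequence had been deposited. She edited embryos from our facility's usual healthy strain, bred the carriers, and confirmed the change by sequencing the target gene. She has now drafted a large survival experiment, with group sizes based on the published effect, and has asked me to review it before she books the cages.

I would hold the booking until she has compared her animals' mitochondrial DNA (mtDNA) with the original's. She has confirmed one site, but a phenotype can depend on an otherwise harmless variant in another mitochondrial gene. In Drosophila, CoI T300I is lethal at 29 °C when CoIII residue 109 is leucine, yet is rescued by the proline that most stocks carry. A healthy donor therefore guarantees nothing. That is one established pair, and whether her allele has such a partner is unknown. I recommend the following steps.

1. Sequence the whole mtDNA coding region of her line and of candidate donors, using the actual colonies. Compare each with the deposited sequence.
2. Keep her line if it matches. Otherwise, look for the original maternal lineage or the closest match carrying any known required variant, and remake the mutation there. This choice matters most.
3. Pass that mtDNA through females in every cross. Backcrossing to males of the original strain cannot supply a missing mitochondrial variant.
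4. Confirm the mutation and any required variant. Measure the fraction of genomes carrying the mutation, which should match the original's. Keep the unedited donor lineage as a control, and backcross all lines to one nuclear background, since nuclear modifiers are also possible.
5. Pilot survival before fixing group sizes. If the mutants look normal and their haplotype differs from the original, keep them for comparison and rebuild from a matched donor.

If a difference follows the maternal line after backcrossing, at equal mutation levels, the sequence differences become candidate modifiers. In flies these can be mapped by selecting recombinant mtDNA with restriction enzymes, but she should not assume that this works in mice. She can test a candidate by remaking the mutation in a lineage that naturally carries it.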